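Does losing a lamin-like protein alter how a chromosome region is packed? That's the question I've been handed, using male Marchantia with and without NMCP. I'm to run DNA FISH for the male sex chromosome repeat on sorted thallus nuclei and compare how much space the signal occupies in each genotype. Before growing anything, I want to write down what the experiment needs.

Above all, I need a measurable signal in the mutant, and standard formaldehyde fixation won't give me one. It hides this repeat in nuclei without NMCP while leaving wild type convincing enough that I could wrongly blame missing DNA.

The remedy is to fix the thalli in 0.1% formaldehyde, which means 125 µL of 16% stock made up to 20 mL. Wild type must get exactly that too, for equally long and at the same temperature, or I'd confound packing with preparation.

Stronger fixation may impede hybridization in mutant chromatin, or it may dim all signals until a diffuse one vanishes. I can proceed with that unresolved.

I'll screen for gross damage by inspecting DAPI outlines and the wild-type pattern, and record what proportion of intact nuclei light up. Should the mutant remain dark, I'll look for the repeat on chromosome spreads, with a wild-type male control, before considering a deletion. The first line of my protocol will specify 0.1% formaldehyde for both genotypes.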